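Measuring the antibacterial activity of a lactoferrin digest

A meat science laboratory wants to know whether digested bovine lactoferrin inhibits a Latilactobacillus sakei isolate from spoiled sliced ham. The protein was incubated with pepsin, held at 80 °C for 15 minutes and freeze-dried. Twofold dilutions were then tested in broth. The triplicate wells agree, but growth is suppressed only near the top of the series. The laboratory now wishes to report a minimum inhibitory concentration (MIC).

Before reporting, prepare a digest in which pepsin is stopped by raising the pH. The customary heat stop can make a lactoferrin hydrolysate roughly twenty times less potent, and triplicates cannot expose the loss because every well receives heated material.

Heating seems safe because lactoferricin, the best-known antibacterial peptide from lactoferrin, tolerates it. A crude digest, however, may contain little lactoferricin and owe its activity to larger fragments or to peptides acting together. Heat may unfold or aggregate these, although that mechanism is unproven.

Dissolve lactoferrin at 5% (w/v), adjust it to pH 3.0 and add pepsin at 3% of the protein mass. After four hours at 37 °C, divide the digest in two. Gradually stir 1 M NaOH into one half until the pH holds at 8.0, which inactivates pepsin without heat. Give the other half 15 minutes at 80 °C, cool it, and match its pH and salt to the first. Freeze-dry and test both whole, since ultrafiltered fractions can be far weaker or inactive.

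Assay them beside undigested lactoferrin and a salt-matched enzyme blank. Express concentrations as starting protein and keep to one endpoint, such as at least 50% growth inhibition. Complete inhibition may take more. Confirm digestion by SDS-PAGE, because intact lactoferrin is itself antibacterial and can equal or surpass its digests.

Now divide the heated MIC by the unheated MIC. A ratio of four or more across independent digests suggests real loss, while a ratio of two is within assay noise. Report each MIC with its stopping method.

The evidence for a twentyfold loss is narrow, so never use that figure to correct an old result. Even an unheated digest may do little against other species, and activity must be confirmed in the ham, including any cooking after addition. Trypsin and chymotrypsin remain active at pH 8 and require a suitable inhibitor instead.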